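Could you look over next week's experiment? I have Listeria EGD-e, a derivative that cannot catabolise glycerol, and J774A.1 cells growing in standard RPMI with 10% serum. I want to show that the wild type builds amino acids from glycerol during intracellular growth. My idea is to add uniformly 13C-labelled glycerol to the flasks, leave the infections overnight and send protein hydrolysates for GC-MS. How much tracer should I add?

Use 20 mM, but change the medium and timing too. Your RPMI contains 11 mM glucose, and in this infection even 2.5 mM can leave host and bacteria unlabelled. Both strains would probably look negative in perfectly healthy flasks. The threshold is unmeasured, so a spare flask with tracer and glucose is a useful check.

Keep your current medium until infection. Then wash, and use glucose-free RPMI with the tracer and 2 mM glutamine for that change and all later ones. Dialysed serum should reduce stray glucose, although its benefit here is untested. Stop at about six hours, because these macrophages suffer without glucose, and compare survival and bacterial counts with the glucose-fed flask.

Submit host and bacterial protein separately. After natural-abundance correction, percentage excess is 100 × Σ(i × fᵢ)/n, with fᵢ the fraction carrying i labelled carbons out of n.

Look for wild-type enrichment above the host's, especially triply labelled aspartate, since Listeria makes its own aspartate. Expect the mutant's labelling to be more than tenfold lower.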